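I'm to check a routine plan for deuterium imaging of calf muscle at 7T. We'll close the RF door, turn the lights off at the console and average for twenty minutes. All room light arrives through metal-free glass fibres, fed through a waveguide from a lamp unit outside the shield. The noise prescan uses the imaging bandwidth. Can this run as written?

I pause at "off", because things so labelled can stay active enough to matter. A gene trap meant to silence a mouse gene can spare cells that a true deletion affects, probably because some function remains. In a magnet room, dark fittings can still add noise to weak deuterium signals, probably through energised drivers. An on/off comparison misses that, which is why the proper reference is normally breaker off.

But that takes lighting electronics inside the shield, or wiring to carry their noise in. We have neither. Glass conducts no current, and the waveguide blocks 46 MHz, so whatever the lamp unit does on standby stays outside.

I'll approve the plan. We close the door, switch off at the console, take the prescan and acquire.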